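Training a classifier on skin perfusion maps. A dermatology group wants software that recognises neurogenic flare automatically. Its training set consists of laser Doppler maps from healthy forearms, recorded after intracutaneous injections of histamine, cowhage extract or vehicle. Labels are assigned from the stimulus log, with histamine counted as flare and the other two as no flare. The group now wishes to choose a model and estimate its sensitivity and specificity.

The cowhage here was injected, which undermines the negative labels. Spicules typically dilate about 1 cm² of skin, whereas injected extract dilates ten or more, apparently by recruiting deeper mechano-insensitive C-fibres. Any model would learn to call true flares negative.

Before training, relabel each map by its area, calculated as pixels above baseline noise times pixel area. Begin with a cutoff near 1 cm², calibrated against vehicle and histamine. Obtain replacement itchy negatives with 50 µL injections of β-alanine at 8.9 mg/mL or BAM8-22 at 0.04 mg/mL, piloting both because the evidence is limited.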